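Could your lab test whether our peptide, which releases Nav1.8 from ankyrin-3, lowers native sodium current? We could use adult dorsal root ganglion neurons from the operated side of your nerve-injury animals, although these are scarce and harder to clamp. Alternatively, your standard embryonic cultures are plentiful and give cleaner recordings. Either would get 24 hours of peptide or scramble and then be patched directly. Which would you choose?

We would take the injured neurons. The cleaner preparation has also been spared any provocation, and a treatment that acts on a provoked response shows nothing without one. Pigment cell screens have this problem: an extract that boosts hormone signaling can leave pigment genes untouched until a little of the hormone is supplied.

Here injury provides the missing input. Your peptide's effect appears in injured or sensitized neurons and is absent at rest, so the embryonic plan would make an active peptide look inert. Ankyrin probably matters chiefly for retaining extra surface channels.

We'll compare peptide with scramble in operated-side cells, compensating series resistance by 60–80% and watching for voltage errors. If those cells run short, the embryonic cultures will serve with one change. After the 24-hour pretreatment, we would apply 250 µM 8-Br-cAMP for 30 minutes at 37°C and record immediately, confirming that scramble conductance rises above its unstimulated level before judging your peptide.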